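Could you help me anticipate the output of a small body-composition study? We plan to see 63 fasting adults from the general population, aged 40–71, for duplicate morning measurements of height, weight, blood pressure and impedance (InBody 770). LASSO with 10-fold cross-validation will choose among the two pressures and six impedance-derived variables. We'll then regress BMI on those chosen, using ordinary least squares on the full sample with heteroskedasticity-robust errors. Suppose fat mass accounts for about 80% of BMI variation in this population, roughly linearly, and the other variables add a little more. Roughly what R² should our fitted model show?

Expect an R² in the low to middle 0.80s, with about 0.84 as a rough central guess. In any one sample of 63 people, a value between roughly 0.75 and 0.90 would be unsurprising.

Fat mass is such a strong predictor that LASSO will almost certainly retain it, or a closely correlated measure carrying the same information. That supplies about 0.80, and the other variables should add a few hundredths, as you suppose. Refitting by ordinary least squares removes the LASSO shrinkage. Robust errors affect the confidence intervals and p-values but leave R² unchanged.

Selecting and fitting variables in the same people does flatter the fit, but there is little room for that here. Each uninformative predictor absorbs, on average, about 1/62 of the unexplained variance. With around 18% unexplained, even including all seven additional candidates would add only about 0.02 by chance, and selecting a subset cannot give a higher R² than including them all. That is smaller than the ordinary sampling variation in R², whose standard error here is roughly 0.04.

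The particular variables chosen alongside fat mass may differ from sample to sample because impedance measures are strongly correlated, but those substitutions will barely move the overall fit. Your model should account for a little over four-fifths of the variation in BMI, with an adjusted R² about 0.01 lower.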